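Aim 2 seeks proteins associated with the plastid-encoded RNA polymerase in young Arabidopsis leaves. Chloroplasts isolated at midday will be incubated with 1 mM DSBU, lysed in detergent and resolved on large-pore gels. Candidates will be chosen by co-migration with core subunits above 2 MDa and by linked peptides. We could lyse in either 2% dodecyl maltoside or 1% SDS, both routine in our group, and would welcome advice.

Assessment: What decides this is that the contacts are made permanent before the sample is opened. Such treatment can anchor a particle in place as well as preserve it, and a moderate extraction then favours whatever is small or loosely held.

After DSBU, chloroplasts largely withstand digitonin, probably because their thylakoids are locked together. Dodecyl maltoside looks like a sensible step up, but it delivers mainly species below 2 MDa, outside the proposed search window. The applicants would risk a short candidate list and the false impression that the polymerase has few associates.

I recommend the second option. Once covalent bridges support the assemblies, SDS can be used to free them, and on the limited evidence it gives the most protein and cross-links at high mass. Expect the polymerase at an apparent 8–9 MDa, against about 1 MDa in nonionic detergents. This could reflect fuller extraction or altered migration, so new partners will need the support of interprotein links.

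The methods should specify 1% SDS for 20 minutes at room temperature, a two-minute clearing spin at 20,000 × g, and a control lane lacking DSBU. Coomassie should be dropped from both sample and cathode buffer, with 0.1% SDS added to the latter.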